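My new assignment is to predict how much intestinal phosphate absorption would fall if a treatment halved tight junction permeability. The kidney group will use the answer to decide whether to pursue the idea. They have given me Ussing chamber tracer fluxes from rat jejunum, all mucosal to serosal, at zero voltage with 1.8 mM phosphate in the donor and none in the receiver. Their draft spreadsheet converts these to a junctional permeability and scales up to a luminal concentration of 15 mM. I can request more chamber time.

These counts arise from phosphate passing between cells and phosphate carried through them, both landing in one bath. The sum is Jab = Vmax·C/(Km + C) + P·C. At 1.8 mM the carrier term has leveled off, yet it could be the larger one. The spreadsheet multiplies that fixed contribution about eightfold and credits it to the junctions, which would exaggerate the treatment's benefit. Neither zero voltage nor steady accumulation protects me from this.

First, and above all, I need matched tissues run in opposite directions. For Jba, I will move the tracer and the 1.8 mM phosphate to the serosal side and keep the lumen phosphate-free. Equal fluxes would support the draft. Otherwise, excess absorption, Jab − Jba, estimates active flux, and P ≈ Jba/C. Until then I have only apparent total permeability.

Next I will request runs near 0.1 mM for the carrier and 70 mM for diffusion, using pH 6 Ringer throughout the new work to limit precipitation. Taking the active flux as Vmax, I can place the crossover near Vmax/P. The high concentration must be about nine times that to keep the carrier below a tenth, and I want a narrow confidence interval around one for Jab/Jba there.

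For an independent P, I will record dilution potentials with low NaCl followed by high phosphate, on one side and then the other. After subtracting liquid junction potentials, I will get ratios from the Goldman–Hodgkin–Katz equation and absolute values from resistance. Mouse ileum exceeding mouse jejunum at 0.1 mM can confirm that we detect active uptake.

Only then will I halve the passive term, predicting a fall of 0.5·P·C with the carrier term unchanged. Edge damage or secretion would make even that optimistic. The directional evidence is thin and comes from mice, so I cannot borrow an active fraction for rats. I will present this as a chamber prediction, since unphysiological 70 mM runs, with their osmotic and electrical effects, cannot establish the passive share in vivo.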